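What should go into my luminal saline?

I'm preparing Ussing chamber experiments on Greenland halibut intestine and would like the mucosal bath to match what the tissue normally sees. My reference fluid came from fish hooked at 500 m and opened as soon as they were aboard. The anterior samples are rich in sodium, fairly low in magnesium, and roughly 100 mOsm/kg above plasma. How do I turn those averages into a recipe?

That gap between gut fluid and plasma is the warning sign, because at rest their osmolalities should nearly agree. Together with high Na⁺ and low Mg²⁺, it suggests that seawater entered during the haul. This can apparently happen within minutes, even in flatfish with no swim bladder. Copying your averages would probably give a bath with too much NaCl and too little magnesium.

Base the recipe on fish that have recovered. If yours survive capture, move them straight into aerated seawater as cold as the bottom, sampling a few aboard for comparison. Keep them quiet and sample on several dates between about nine days and seven weeks. The shortest adequate wait is unknown, so check that the chemistry has stabilised. After at least four days without food or handling, take blood, euthanise, and collect fluid by segment. Remove solids and analyse both groups the same way.

Once gut and plasma osmolalities agree, match your saline to the recovered means for the segment you will mount. Label the older data as post-capture, and note that recovery at surface pressure could conceal a real depth effect.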